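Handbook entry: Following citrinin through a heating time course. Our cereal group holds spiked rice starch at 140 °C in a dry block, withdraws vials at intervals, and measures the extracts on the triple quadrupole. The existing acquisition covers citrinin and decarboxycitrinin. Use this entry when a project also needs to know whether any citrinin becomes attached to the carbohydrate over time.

1. Keep real starch in the vials. Methyl glucoside, the customary substitute, can consume citrinin while giving almost no detectable conjugate, so its time course could falsely suggest that nothing binds.
2. Include starch alone and citrinin alone, because unit resolution admits interferences.
3. For each 100 mg of heated starch, add 2 mL water and 100 µL heat-stable α-amylase, and hold at 95 °C for 30 minutes. This cuts the polymer into measurable pieces.
4. Mix 200 µL cooled supernatant with 800 µL acetonitrile and centrifuge to remove large material. Dilute with water to 40% acetonitrile.
5. Select positive precursors at m/z 369.2, 531.2 and, tentatively, 693.3. These carry one to three glucose units and have lost both water and CO₂. The intact ester is barely visible.
6. Optimize transitions on a digest, starting with 369.2 → 207.1, since that fragment derives from citrinin.
7. Confirm peaks by accurate mass where possible, because the supporting evidence is limited and lacks NMR confirmation. Report trends, as calibration against citrinin probably underestimates the amounts.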